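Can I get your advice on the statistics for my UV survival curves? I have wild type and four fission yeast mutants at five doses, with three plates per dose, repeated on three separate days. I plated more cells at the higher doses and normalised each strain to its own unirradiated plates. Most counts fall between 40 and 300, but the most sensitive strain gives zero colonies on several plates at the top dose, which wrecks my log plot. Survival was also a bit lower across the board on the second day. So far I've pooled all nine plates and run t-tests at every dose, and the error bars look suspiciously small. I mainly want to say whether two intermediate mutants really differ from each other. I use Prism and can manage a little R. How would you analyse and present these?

Your sample size is three days, and pooling nine plates understates the error.

I'd fit the raw counts in R with glmmTMB, using a negative binomial model with strain, dose (as a factor), their interaction and log(cells plated) as an offset. Add day and day-by-dose terms to absorb day two, and a random effect for each plate triplet. Zeros stay in. Test the strain-by-dose interaction for just your two intermediates.

More simply, in Prism, average each intermediate's log survival across irradiated doses for each day, then run one paired t-test. Report the fold difference and confidence interval, since nonsignificance won't establish equivalence.

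Plot daily values and their geometric means on a log axis. Sum each triplet's colonies first, and mark all-zero triplets with open symbols at the one-colony detection limit.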